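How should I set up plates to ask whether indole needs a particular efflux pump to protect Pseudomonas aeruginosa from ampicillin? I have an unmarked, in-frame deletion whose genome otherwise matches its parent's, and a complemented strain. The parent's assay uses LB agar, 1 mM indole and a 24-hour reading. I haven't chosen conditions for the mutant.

Stray mutations would be most people's concern, but the matching genome deals with that.

Be careful about copying a recipe onto something you have modified, because a mismatch can pass for an inherent defect. An oil pretreatment that seals lipid membranes can leave lipid-polymer ones leaky, possibly by disturbing their packing, and the polymer takes the blame. Copy the parent's indole dose, and the missing pump could be blamed unfairly too.

A deletion can relocate the protective concentration, and limited evidence suggests downwards for efflux mutants. First find an ampicillin dose that sharply inhibits each strain. Then spot dilutions, with and without it, at 0, 0.05, 0.1, 0.25, 0.5 and 1 mM indole, boxing each level separately. Add 2 mM if needed and tolerated. Call the pump required only if no dose protects the mutant while the complemented strain responds.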